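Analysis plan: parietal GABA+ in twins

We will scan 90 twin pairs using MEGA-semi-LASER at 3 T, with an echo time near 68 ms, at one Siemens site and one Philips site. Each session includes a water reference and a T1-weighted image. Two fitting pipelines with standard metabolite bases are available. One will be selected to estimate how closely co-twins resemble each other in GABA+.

Residual size will not determine selection. Without a macromolecule term, GABA can broaden over both macromolecules and the separate 3.2 ppm feature, giving an excellent-looking fit that measures individuals poorly.

1. As the primary criterion, we will view mean data, components, baseline and residual for each vendor. A pipeline fails if its 3.0 ppm components extend over 3.2 ppm or its baseline lifts under the peak. Residual peaks are acceptable.
2. Both pipelines will also be run with a stiff baseline and a two-proton Gaussian at 3.0 ppm (14 Hz at half maximum), summed with GABA. These versions face the same inspection.
3. Water-referenced estimates, uncorrected for tissue, will be multiplied by the global median divided by the pipeline's site median. We will rank-correlate them with grey matter fraction after excluding bivariate outliers.
4. We will bootstrap twin pairs and drop any pipeline with a clearly weaker correlation, recognising that this only approximates accuracy.

Evidence for this sequence is thin, so we will publish the overlays with the twin results.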